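Cellular processes share equipment and lean on one another, so a drug that stops one often gets to alter two. Neuroscientists see this when they block N-type calcium channels and dendritic calcium goes up. Those channels normally switch on potassium channels that end an electrical spike. Without them, the spike lasts longer and other entrances admit extra calcium.

Cell biologists see it when they use bafilomycin to learn whether a Golgi protein ends up in lysosomes, the cell's digestive compartments. Lengthy treatment can hold the protein at its starting point, probably because the drug also reduces Golgi acidity. Either experiment, read literally, misreports what untreated cells do.

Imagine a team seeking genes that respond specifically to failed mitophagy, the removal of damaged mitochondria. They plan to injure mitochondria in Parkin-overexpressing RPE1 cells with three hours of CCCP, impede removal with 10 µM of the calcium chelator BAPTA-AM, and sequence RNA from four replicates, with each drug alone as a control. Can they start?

The chelator stands where those blockers stood, and the coupled process is autophagy, the general recycling system that mitophagy relies on. This time the side effect reinforces the intended one. Removal would look impressively blocked, while responses to stalled recycling in stressed cells could be published as a mitophagy signature.

They should choose their dose first. In these cells, the routine 10 µM suppresses general autophagy, whereas 5 µM partly inhibits mitophagy without detectably doing so. They should test vehicle, 2.5, 5 and 10 µM, with and without CCCP, measuring the recycling marker LC3-II with and without a brief bafilomycin treatment, 200 nM for two hours. A rise shows that the marker was being digested. Only a dose preserving the normal rise should go forward to sequencing.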